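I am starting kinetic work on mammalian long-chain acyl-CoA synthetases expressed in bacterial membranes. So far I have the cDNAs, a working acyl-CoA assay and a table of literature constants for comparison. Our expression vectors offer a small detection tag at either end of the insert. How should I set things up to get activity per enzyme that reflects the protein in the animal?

Rates from these enzymes can be linear, saturable and clearly above background even when a tag has removed most of the activity. For human ACSL6, a short C-terminal tag can cost around 90% of the activity per enzyme relative to an N-terminal one. The likely reason is that the C-terminal domain must move to complete the active site.

Choose the N-terminal vector, even though the other end looks safer for the predicted membrane anchor. Put hexahistidine and a short linker ahead of the complete protein, and place a stop codon right after its last residue.

Grow untagged and empty-vector controls separately. Subtract the empty-vector rate and divide by ACSL abundance, measured with the same anti-ACSL antibody across each enzyme's constructs and including monomers and dimers. Trust the untagged parameters if there is a discrepancy.

Also annotate your literature table with tag positions, because C-terminally tagged entries may not be native. Experience across labs is inconsistent, so test a C-terminal version of your own enzyme alongside the others before relying on those entries.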